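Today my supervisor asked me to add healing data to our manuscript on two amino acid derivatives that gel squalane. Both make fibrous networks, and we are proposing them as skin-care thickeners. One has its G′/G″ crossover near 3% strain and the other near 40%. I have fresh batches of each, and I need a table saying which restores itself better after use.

Most people would pick 100% strain, since it clears both crossovers, and record the rebound. But that would only show me recovery from yielding. A flowing gel may retain much of its fibre network and bounce back, then scarcely recover from the several hundred percent involved in spreading. Nor does the higher crossover promise better healing.

So I need to go up to about 700%. After establishing G′₀ at a strain linear for both gels, I'll climb there from 100% in seven equal levels, breaking for 3 minutes and probing for 30 each time. My table will use 100 × recovered G′ / G′₀ throughout.

Earlier levels could weaken later ones, so I'll also cycle untouched samples three times at 100%, 700% and the half-recovery strain, always with 10 minutes on and 50 off. Any collapse needs an edge inspection and a repeat at another gap.

I'll list both extremes with their timings and base our recommendation on the harsher one. That upper strain rests on limited evidence, so I won't call it a threshold.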